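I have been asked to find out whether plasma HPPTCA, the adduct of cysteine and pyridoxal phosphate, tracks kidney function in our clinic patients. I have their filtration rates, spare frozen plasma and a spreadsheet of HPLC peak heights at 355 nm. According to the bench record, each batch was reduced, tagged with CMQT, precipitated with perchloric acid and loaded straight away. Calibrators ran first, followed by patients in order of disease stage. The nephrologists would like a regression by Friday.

What catches my eye is that the calibrators were injected just after the acid went in. Free thiols take up CMQT within minutes, but HPPTCA's sulfur sits in a ring. Acid probably opens that ring, and only then does leftover CMQT slowly label it. The peak climbs for about five hours at room temperature and then stays level for at least 48 hours.

Those calibrators were therefore underdeveloped, which inflates later results. Worse, sicker patients waited longer, so run order alone could create a trend. Steady cysteine controls cannot reassure me, because that peak hardly moves. I need to remeasure before fitting anything.

1. I will spike pooled plasma with 1–100 µM HPPTCA, using stock kept dark at 4 °C for no more than four hours.
2. To 50 µL of each calibrator or sample, I will add 50 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine, then wait 15 minutes.
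3. Next comes 10 µL of 0.1 M CMQT for five minutes.
4. I will add 10 µL of 3 M perchloric acid and **leave everything at room temperature for five hours**, without chilling, neutralizing or removing reagent.
5. After spinning at 12,000 × g for ten minutes at 4 °C, I will queue the supernatants in random order at room temperature.
6. I will use C18 with 0.1 M trichloroacetic acid, pH 1.7, and 11–40% acetonitrile over eight minutes, reading HPPTCA ahead of the aminothiols at 355 nm.
7. I will calibrate by height, subtracting the pool's own signal, and then regress concentration on filtration rate.

The timing comes from a single laboratory, so I will first inject one preparation hourly and again the next morning. My report will also note that published HPPTCA levels, about a thousand times those of pyridoxal phosphate, await independent confirmation.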